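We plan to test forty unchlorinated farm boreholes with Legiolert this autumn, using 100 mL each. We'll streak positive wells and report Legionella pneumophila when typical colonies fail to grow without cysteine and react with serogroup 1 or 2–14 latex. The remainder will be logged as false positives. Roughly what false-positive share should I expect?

Residual disinfectant often distorts water cultures, but your boreholes are unchlorinated. I'd look instead at your all-or-nothing definition. Criteria drawn from typical specimens exclude real ones that behave differently. Electrophysiologists meet this in tiny immune cells, whose faint but real proton currents would probably fail standards set for robust cells.

Your equivalent is an L. pneumophila that grows slowly and sparsely without cysteine, even when subcultured, and is also negative with both latex reagents. The reason is unknown. You might therefore reject around a tenth of positive trays when only a few percent are false, though the evidence comes from one region.

Log typical colonies with that pattern as presumptive L. pneumophila. Spin 1 mL of well fluid at 13,000 × g for two minutes, resuspend in 200 µL of water, and heat at 95°C for ten minutes. Use 1 µL in a 10 µL mip qPCR, and report positives as confirmed.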